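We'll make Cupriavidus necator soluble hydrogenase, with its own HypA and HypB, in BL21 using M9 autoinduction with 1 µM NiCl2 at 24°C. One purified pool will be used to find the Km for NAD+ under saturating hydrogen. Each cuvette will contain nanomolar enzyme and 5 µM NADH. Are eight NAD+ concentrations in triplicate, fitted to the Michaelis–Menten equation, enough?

Best answer: The activation lag would normally threaten initial rates, but your added NADH removes it.

You are also taking a cofactor dose on trust, and a dose that suits one system can leave another short of active enzyme. Although 1 µM nickel generally suffices for your enzyme, and more may hurt, the IPTG-induced regulatory hydrogenase can benefit up to 100 µM. Experience differs among labs without explanation, so check from 1 to at least 100 µM whenever the aim is maximum activity.

That uncertainty only matters if the answer depends on how much of the protein works, and yours doesn't. Molecules lacking nickel cannot oxidise hydrogen, and at nanomolar levels they cannot tie up appreciable NAD+. With a single pool, a smaller active fraction scales every rate equally, lowering Vmax and leaving Km unchanged.

Your design is enough. Spread the eight concentrations on both sides of the expected Km, run the triplicates, and fit as usual.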